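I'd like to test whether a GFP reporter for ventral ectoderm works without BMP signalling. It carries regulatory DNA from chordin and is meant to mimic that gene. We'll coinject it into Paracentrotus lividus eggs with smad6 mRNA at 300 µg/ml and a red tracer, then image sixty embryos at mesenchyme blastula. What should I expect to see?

You are letting an inhibitor stand in for the loss of one pathway while a related pathway also drives your readout. If the inhibitor touches both, the first gets credit for the second's work. Microbiologists meet this when they add catalase to honey to destroy its peroxide. The enzyme can also weaken another antibacterial ingredient, methylglyoxal, so peroxide seems more important than it is.

In your embryos the other ingredient is Nodal, which activates chordin directly. BMP knockdowns keep their ventral markers, so they would suggest a green ventral patch. But Smad6 can suppress Nodal targets as well, probably through the similar Smad machinery, and a dark embryo would tempt you to say that the reporter needs BMP.

Expect little or no GFP if the reporter is faithful. Above about 220 µg/ml, smad6 mRNA suppresses chordin and spreads the ciliary band marker onecut/hnf6 across all the ectoderm. You can count on chordin surviving, with purely dorsal expansion, only below about 180. Try 100, 150, 200 and 300 µg/ml, staining for endogenous chordin at swimming blastula, onecut/hnf6 at gastrula, and the dorsal marker msx. Test the reporter at a dose where msx is lost and chordin remains.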